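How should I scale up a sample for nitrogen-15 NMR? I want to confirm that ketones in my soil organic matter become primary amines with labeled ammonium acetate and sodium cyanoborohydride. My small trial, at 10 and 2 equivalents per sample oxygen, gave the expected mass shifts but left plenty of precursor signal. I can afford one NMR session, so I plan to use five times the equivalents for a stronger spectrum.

You could end up with less nitrogen-15 in the sample. Incorporation can fall beyond an intermediate dose, approaching that of an underdose. Nobody knows why, and soils may differ, so check cheaply first. Using unlabeled reagent, run your present dose, a fifth of it, five times it, and reagent-free controls. Scale up whichever gives both the most extracted nitrogen and the largest nitrogen-containing signal, keeping its equivalents fixed. To increase conversion, stir for 168 hours instead of 48, and allow for poorer carbon recovery. Some surviving precursors are simply ketone-free isomers.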